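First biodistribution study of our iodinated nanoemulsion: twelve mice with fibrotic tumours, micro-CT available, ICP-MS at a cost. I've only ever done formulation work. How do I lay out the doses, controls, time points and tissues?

I'd use serial CT for the time course, with each mouse as its own baseline, and save ICP-MS for terminal tissues.

- Pilot two mice for at least 24 hours to check tolerability, visibility and timing. Then dose eight and give two iodine-free emulsion for tissue background, balancing tumour sizes.
- Use one dose, around 500 mg iodine/kg if tolerated, given slowly by tail vein. At 100 mg iodine/mL, that is 125 µL for a 25 g mouse.
- Scan before injection, then at about 5 minutes and 1, 4 and 24 hours. Cull four at 24 hours. Rescan the other four at 72 hours and, if signal persists and welfare allows, around day six before culling.
- Keep scan settings fixed, around 50 to 70 kVp, and include dilutions of your emulsion for calibration. Measure heart blood, tumour (whole, rim and core), liver, spleen, kidney and muscle.
- Collect blood, perfuse with saline, then weigh and freeze those tissues plus lung, thyroid and tail, which reveals missed injections. Fix half of each tumour for collagen staining.

Fibrosis and a flat early scan don't rule out later uptake. The iodinated emulsion Fenestra LC accumulates slowly in fibrotic KPC pancreatic tumours, showing patchily by 24 hours and lasting days. Your formulation and model may differ, so check in the pilot.

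Send tumour, blood, liver and spleen for ICP-MS first, reporting percentage of injected dose per gram. CT needs roughly 1 mg iodine/mL, so even a flat late scan doesn't mean no delivery.

Agree on alkaline extraction, usually TMAH, with the facility beforehand, because routine nitric acid digestion loses iodine. Keep povidone-iodine away from these mice too.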